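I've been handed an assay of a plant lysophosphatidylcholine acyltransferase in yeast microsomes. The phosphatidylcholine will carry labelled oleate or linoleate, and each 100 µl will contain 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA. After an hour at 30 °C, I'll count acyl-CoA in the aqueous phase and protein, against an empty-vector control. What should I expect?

The products will sit among live enzymes, and a substance that keeps reacting gets undercounted. I think of NADP, whose apparent change in metabolite profiles can have the wrong sign, probably through unequal decay during handling.

For that to spoil my assay, the product must be exposed to destruction. Ricinoleoyl-CoA is: yeast thioesterases cleave it about five times faster than oleoyl-CoA, and albumin hardly protects it, so its label turns up as free acid. But my chains are both ordinary unsaturated C18s, whose CoA esters remain recoverable with this much albumin.

If the enzyme is active, I expect labelled acyl-CoA above the control for both substrates, mostly travelling with the denatured albumin. I'll run the assay as written, wash the aqueous phase and protein three times with chloroform, and use their background-corrected counts to measure transfer.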